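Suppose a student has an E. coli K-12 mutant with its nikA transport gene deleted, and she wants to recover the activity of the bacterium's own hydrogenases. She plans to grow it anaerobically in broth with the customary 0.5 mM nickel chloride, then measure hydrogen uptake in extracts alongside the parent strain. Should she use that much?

Now, borrowing a nickel dose is risky when you make a foreign hydrogenase with its maturation proteins in BL21. There, labs get different answers, and you test a range: one enzyme is satisfied by 1 µM and can lose activity with more, while another benefits from far higher doses.

But look at her cells. These are native enzymes in a mutant that imports nickel poorly, and 0.5 mM restores their activity. Her parent strain already provides the check on recovery. She should add the customary dose and carry on.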